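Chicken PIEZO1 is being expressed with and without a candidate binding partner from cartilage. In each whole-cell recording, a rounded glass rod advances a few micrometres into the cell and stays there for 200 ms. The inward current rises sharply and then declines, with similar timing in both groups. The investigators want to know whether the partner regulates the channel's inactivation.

The usual approach equates the fitted decay rate with the inactivation rate, which assumes a constant stimulus. Yet a stationary rod holds only position, and force falls as the cell relaxes.

Open channels then have two exits, so approximately:

observed rate = inactivation rate + net deactivation rate.

If the two terms were equal, abolishing inactivation would merely double the time constant. If deactivation dominated, almost nothing would change. Similar decays therefore cannot exclude regulation.

To shrink the second term, sustain the stimulus with cell-attached pressure clamp in both groups. Apply 500 ms suction steps, locate saturation, and average peak/end current across three near-saturating pressures. A lower ratio suggests weaker inactivation.

Patches still adapt somewhat, but deactivated channels can reopen while inactivated ones resist. Hence calculate:

availability = conditioned peak / rested peak.

Test at −60 mmHg, conditioning immediately beforehand with −20 mmHg for 500 ms. Call inactivation unchanged only if both ratios match controls.

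Deactivation's share is inferred, and reports vary between laboratories. Check it for the chicken channel by comparing the partner's effect under each stimulus.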